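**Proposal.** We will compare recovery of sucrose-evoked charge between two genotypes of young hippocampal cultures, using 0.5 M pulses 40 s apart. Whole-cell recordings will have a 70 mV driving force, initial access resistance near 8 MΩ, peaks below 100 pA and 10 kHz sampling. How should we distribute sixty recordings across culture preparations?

**Review.** The stimulus here can disturb the measuring process, which can make the biology look weaker. In yeast, DTT probably hides some of the organelle recycling it triggers by inhibiting the tag cleavage used to detect it. Sucrose, for its part, can roughly double access resistance, shrinking the second response and understating recovery.

However, that requires enough current to produce an appreciable voltage error. At 100 pA, even 16 MΩ costs only 1.6 mV out of 70, and the doubling shifts the peak ratio by about 1%. No recordings need be reserved for investigating it. Use five independent preparations with six cells per genotype, interleave the genotypes, and compare ordinary charge ratios.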